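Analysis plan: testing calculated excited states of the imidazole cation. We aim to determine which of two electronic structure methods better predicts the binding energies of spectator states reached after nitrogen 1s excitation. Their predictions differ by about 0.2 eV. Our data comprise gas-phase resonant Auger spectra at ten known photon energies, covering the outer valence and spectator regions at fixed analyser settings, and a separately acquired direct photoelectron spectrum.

These spectra arise when a core-excited molecule ejects an electron, leaving either a one-hole (participator) state or a two-hole, one-particle (spectator) state. Nuclear motion before decay redistributes vibrational intensity, so an origin that dominates direct ionisation may become impossible to locate. Anchoring the scale to an excited vibrational peak by mistake would lower all binding energies, probably by one to a few tenths of an eV. That could reverse our ranking. Neither edge alignment nor fitting with direct vibrational spacings is dependable once the envelope has changed.

We will therefore choose the energy reference by envelope stability, before consulting either calculation.

First, the direct spectrum will be calibrated on its adiabatic origin. Each isolated participator band will then be compared with its direct counterpart at all ten photon energies, with resolution matched and height and offset adjustable. We will adopt the least changed band that keeps a measurable, recognisable peak, even if another is sharper or better tabulated. An origin qualifies only where it remains clearly identifiable.

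The chosen peak's position in the direct spectrum defines BE_ref. We will not substitute the band's adiabatic energy unless the two coincide. For each resonant spectrum, we will measure the peak's kinetic energy, KE_ref, and add Δ = (hν − BE_ref) − KE_ref throughout. Spectator binding energies then equal hν minus the corrected kinetic energies.

This procedure has only narrow, qualitative support, so we will apply two checks. Δ should not follow the absorption profile, and distorted bands should have no intensity below their adiabatic binding energies except from broadening and hot bands. If no band proves stable, we will obtain calibrant gas or off-resonance measurements with identical analyser settings.

Finally, we will compare both calculations with the spectator energies, including the precision of BE_ref and residual envelope changes in the uncertainty. We will prefer one method only if that uncertainty allows them to be distinguished.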